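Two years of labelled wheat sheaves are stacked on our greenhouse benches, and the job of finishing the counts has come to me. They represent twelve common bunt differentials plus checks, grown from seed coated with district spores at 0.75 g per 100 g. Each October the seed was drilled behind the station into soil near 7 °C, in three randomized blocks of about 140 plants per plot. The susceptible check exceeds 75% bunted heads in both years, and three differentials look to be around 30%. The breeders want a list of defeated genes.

Before I condemn anything, I should ask where these plants spent their early life. When inoculated seedlings get weeks of constant artificial cold and then grow indoors, some lines exceed 10% bunt even though their resistance holds in a crop. The cold is only the suspected cause, but a failure obtained that way needs field confirmation.

These plants were drilled outside in October, so they were infected, wintered and matured in the field. The greenhouse is just where the sheaves are kept. The ordinary 10% cutoff applies, and I can get on with it.

First I will finish the counts, keeping each plot and year separate. Any head with at least one bunted spikelet goes in the diseased pile, so I must look carefully at those that seem mostly healthy. For each plot I will calculate 100 × bunted heads / total heads, and then average the three blocks for each line within each year.

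Next I will confirm that the test was demanding enough. A susceptible check below about 50% would make me doubt the passes, but ours is comfortably higher both times. I will also make sure that the resistant check stayed low. The spore dose, soil temperature and plot sizes are all suitable.

Then I will assign verdicts. A line above 10% in both years has its gene listed as overcome, and a line at or below 10% in both keeps its gene on the effective list. Anything hovering at the cutoff, or changing sides between years, goes back into the ground this autumn. If those three differentials finish near 30% in each harvest, I will report their genes as overcome with no further trial.

The report will name the spore batch, since a district mixture can hide rare virulent races and says nothing about dwarf bunt or other regions. The breeders can have their list as soon as I finish counting.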